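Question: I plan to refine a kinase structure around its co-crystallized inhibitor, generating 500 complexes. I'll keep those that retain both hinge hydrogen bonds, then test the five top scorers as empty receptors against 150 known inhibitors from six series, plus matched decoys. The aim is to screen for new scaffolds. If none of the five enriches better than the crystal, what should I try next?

Best answer: Look at what you eliminated without testing. An all-or-nothing requirement drawn from the familiar case removes unfamiliar successes as a class. Cell biologists meet this when they count mammary progenitors by visible organoids: progenitors that make small clones are scored as absent until the apparently empty wells are replated.

Your empty wells are the complexes missing a hinge bond. One might have a pocket that suits the other series, so concluding that refinement is useless would be premature, and generating more models under the same rule would exclude that class again.

In class A GPCRs, flipped poses or poses lacking a canonical contact can yield the best screening model, while near-native ones can trail the crystal, probably because the screen uses only the vacated pocket. For a kinase this is a suspicion, but you can test it.

Remove the hinge requirement and shortlist about 25 complexes, weighting normalized docking and protein-quality scores equally. Cluster their interaction fingerprints at a Jaccard distance near 0.6, and benchmark each cluster's best scorer, singletons included. If the rule was costing you, a former reject should beat your five and the crystal, and hold its lead on inhibitors set aside beforehand. If the crystal still wins, screen with it.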